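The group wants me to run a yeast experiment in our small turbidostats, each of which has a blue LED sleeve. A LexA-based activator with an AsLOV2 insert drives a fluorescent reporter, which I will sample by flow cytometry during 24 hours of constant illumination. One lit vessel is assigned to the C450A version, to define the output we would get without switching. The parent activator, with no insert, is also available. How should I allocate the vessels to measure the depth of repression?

That C450A vessel has to earn its role. The same insert in AraC lets 16 hours of blue light, at about 6 W/m², turn the protein off in E. coli. Our yeast activator might or might not follow suit, but a sinking baseline would make me underestimate repression.

I need four conditions first: C450A and the parent activator, each in an exposed vessel and in one wrapped with foil inside its sleeve. I will match medium, density and temperature settings, run the intended LED power for all 24 hours, and compare median fluorescence at each sampling time.

If illumination shifts C450A and leaves the parent alone, the mutant is out as a control. That holds whether the domain reaches its lit state anyway, as I would suspect, or warmth from the LEDs plays a part. If both shift, I have a general illumination effect to resolve. Only a mutant that matches its wrapped partner throughout gets to stay.

I will give the first run to those four conditions, then measure repression against a wrapped vessel of the switchable strain itself.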